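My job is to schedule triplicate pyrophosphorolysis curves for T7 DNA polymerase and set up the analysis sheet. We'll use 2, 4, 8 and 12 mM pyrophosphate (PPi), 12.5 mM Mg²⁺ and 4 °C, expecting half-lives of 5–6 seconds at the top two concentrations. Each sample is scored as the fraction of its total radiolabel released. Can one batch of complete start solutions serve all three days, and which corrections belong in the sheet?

Isotope decay between days won't matter, since each sample is normalized to its own total.

Storage is different, because some of these mixtures exceed their solubility. An overloaded solution has its stated concentration only until solid forms, so its age becomes a hidden variable.

Mg-PPi stays dissolved to about 5 mM. Stored starts would shortchange my 8 and 12 mM points, and all three replicates could agree on a falsely early plateau.

Precipitation takes about 30 seconds, so each reaction needs its own fresh encounter between PPi and Mg²⁺. I'll batch them separately, add PPi to metal-free enzyme–DNA, and start with Mg²⁺ containing about 20 µM of the terminal dNTP, unlabeled. The first morning gets a turbidity timing. High-PPi samples get quenched by 20 seconds, which covers about 90% of the reaction.

The sheet gets no metal-occupancy column. Such scaling can underpredict the 12 mM rate threefold or more, probably because chemistry is so much faster than nucleotide release that moderate slowing hardly shows. I'll fit single exponentials, then fit the unscaled rates to k = kmax[PPi]/(Kd,app + [PPi]).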